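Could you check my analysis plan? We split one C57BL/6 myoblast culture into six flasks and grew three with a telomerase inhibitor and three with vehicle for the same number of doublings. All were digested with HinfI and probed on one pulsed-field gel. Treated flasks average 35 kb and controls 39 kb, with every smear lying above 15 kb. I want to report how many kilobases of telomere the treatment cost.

Each fragment in those smears arises when HinfI cuts at the site nearest a chromosome end, releasing the repeats with some subtelomere attached. In C57BL/6 cells, that attached DNA averages roughly 10 kb. It matters when someone wants absolute repeat length or a comparison with human cells, whose fragments carry much less.

You want a difference between flasks from one culture, cut with one enzyme. Both groups carry the same subtelomeric length, so it cancels, and ordinary subtraction is right.

Calculate each lane's mean as ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the background-subtracted intensity at length Lᵢ. Average the three lanes in each group, subtract treated from control, and calculate a confidence interval with flasks as the replicates. Your smears also sit well above the small sizes that pulsed-field analysis can miss.

Report that treated cells had telomeres about 4 kb shorter than controls, and list 35 and 39 kb as mean terminal restriction fragment lengths. You need no further calibration for this result.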